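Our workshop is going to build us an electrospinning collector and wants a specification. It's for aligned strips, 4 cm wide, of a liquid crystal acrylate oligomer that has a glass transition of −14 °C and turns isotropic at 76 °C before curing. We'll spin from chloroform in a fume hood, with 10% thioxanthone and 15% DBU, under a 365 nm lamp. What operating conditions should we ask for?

This collector will also be your reactor, since the deposit stays soft until it cures there. Conditions that keep a soft deposit still tend also to hold back the reaction that would secure it. If you built only for cooling, your acrylates, already inhibited by the hood air, might gel too late to save either the fibers or their orientation.

Ask for a drum that reaches a surface speed of 8 m/s, with an adjustable infrared lamp to hold its surface near 50 °C and room for UV delivery at 0.4 W/cm². That much warmth can improve both definition and alignment in these materials, apparently by speeding the cure more than the flow. It's a lightly tested starting point, so commission the rig with paired heated and unheated strips, washed in dichloromethane and examined for fusion and birefringence.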